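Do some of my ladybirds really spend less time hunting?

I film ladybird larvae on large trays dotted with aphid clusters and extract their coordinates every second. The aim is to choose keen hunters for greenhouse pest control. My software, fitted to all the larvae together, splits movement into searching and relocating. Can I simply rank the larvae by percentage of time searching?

Best answer: Check first whether you would be ranking them by how tightly they search. A larva may circle within a cluster and also loop widely around it. With two states, those loops can land in relocation, so a keen but wide-ranging hunter scores badly. The loss differs among larvae, which rules out a blanket adjustment.

Set pauses and tracking failures as known states. Then fit two hidden Markov models across all larvae, one with search and transit, and one with focused search, broad search and transit. Use gamma step lengths, wrapped Cauchy turns with mean zero and roughly 25 random starts apiece. Broad search should be intermediate in speed and straightness.

Colour the paths by state under each model. Prefer three states if the loops form a coherent class and transit is left with quick, direct crossings. Otherwise keep two, even if BIC favours three. Then see whether your best hunters still lead on focused plus broad search.

I can't say whether your larvae use both scales, so check the labelled stretches against your footage.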